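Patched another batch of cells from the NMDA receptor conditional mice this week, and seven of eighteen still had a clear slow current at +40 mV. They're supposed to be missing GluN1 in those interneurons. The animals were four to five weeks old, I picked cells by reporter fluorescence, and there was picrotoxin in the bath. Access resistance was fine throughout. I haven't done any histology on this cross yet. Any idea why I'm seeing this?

My best bet is that those seven cells still have NMDA receptors because deletion is incomplete at four to five weeks. The reporter needs one easy recombination event, whereas the knockout needs both Grin1 alleles cut and the existing receptors turned over. This is especially likely with PV-Cre, which comes on gradually from about the second postnatal week. Reporters can also mark cells that expressed Cre too briefly or weakly to ever lose both copies.

First confirm what the current is. Picrotoxin leaves AMPA and kainate currents intact, and polysynaptic activity in a disinhibited slice can produce a convincing slow tail. On the next positive cell, record at +40 mV in 10 µM NBQX, then wash in 50 µM D-AP5. If AP5 abolishes it, it is NMDA. If NBQX alone removes it, lower the stimulus and try 4 mM calcium and magnesium to limit recurrent activity. Measure the AMPA response at -70 mV beforehand, so you can compare NMDA/AMPA ratios with Cre-positive controls lacking the floxed allele.

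Meanwhile, sort your eighteen cells by animal. If the positives cluster in one or two mice, regenotype those for a fl/+ mix-up or germline reporter recombination, which would give unexpectedly widespread fluorescence. Positive and negative cells within each mouse point to mosaic or unfinished deletion.

Then record at eight to ten weeks and do the histology at both ages. Use an in situ probe confined to the floxed region, together with the reporter and an interneuron marker, since a probe elsewhere may detect the truncated transcript. The marker also tells you whether you are patching the intended cells.

If the positive fraction falls with age, simply work later. If it persists, breed flox/null animals, with Cre-negative flox/null controls, so only one allele needs cutting. If your driver is a knock-in that leaves its host gene working, another option is to raise the Cre dose with two copies. That does not help every line, so recheck deletion and confirm that Cre/Cre mice without the floxed allele are normal. If you need juveniles, use an earlier driver where one exists. Keep the seven cells in your dataset, because they are your estimate of how incomplete the knockout is.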